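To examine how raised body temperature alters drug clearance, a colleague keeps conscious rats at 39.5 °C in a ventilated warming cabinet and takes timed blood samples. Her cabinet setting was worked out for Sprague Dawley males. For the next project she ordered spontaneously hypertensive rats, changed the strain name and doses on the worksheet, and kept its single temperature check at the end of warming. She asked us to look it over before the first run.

An awake animal's plateau temperature is the air temperature plus a gap set by how it makes and sheds heat, and that gap can depend strongly on strain. Among mice, the air temperature needed for the same body temperature can differ by about 5 °C. Whether these rats differ that much is uncertain, and mouse settings cannot supply the answer. Her worksheet nevertheless assumes no difference at all, and a final reading would reveal overheating only after the animal and its clearance curve had been affected.

Above all, she should approach the target from several degrees below the Sprague Dawley setting. A one-degree reduction may be inadequate, and a correction based on resting temperature is unreliable because a strain that is cooler at rest can become hotter when warmed.

We would have her first agree rat-specific stopping limits, fluids and cooling with the veterinarian. She should then implant transponders in two or three rats and allow at least three days for recovery. With humidity at its usual level, she can start the cabinet about five degrees low and scan every five minutes until the readings settle, then at intervals of no more than twenty minutes.

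Only a plateau short of the target justifies turning the cabinet up, by 0.5–1 °C each time. She should turn it down when the warmest rat approaches 40 °C. Distress or the agreed ceiling, provisionally 40.5 °C, means immediate removal and cooling. Ordinary sessions should end with a staged return to room temperature, since sudden cooling risks an undershoot.

A setting is ready when each rat stays within half a degree of target for the whole sampling period. She should keep monitoring during the clearance runs and report each strain's cabinet setting beside its body temperatures.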